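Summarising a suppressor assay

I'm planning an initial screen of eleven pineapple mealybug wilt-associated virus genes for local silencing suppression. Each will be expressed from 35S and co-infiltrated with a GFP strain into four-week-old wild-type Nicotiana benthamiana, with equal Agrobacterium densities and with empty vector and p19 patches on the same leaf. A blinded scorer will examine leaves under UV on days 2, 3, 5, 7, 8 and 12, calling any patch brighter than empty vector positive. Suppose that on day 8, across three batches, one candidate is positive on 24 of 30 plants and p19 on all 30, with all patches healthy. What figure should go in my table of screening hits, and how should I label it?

The natural entry is 80%, meaning 24 of 30 plants on which the candidate patch was brighter than empty vector on day 8.

That would mislead if the difference came from leaf variation, unequal inoculum, tissue damage or scorer expectation. Your same-leaf controls, matched densities, healthy patches and blinding cover those. Wild-type plants are also suitable, since transiently expressed GFP triggers its own local silencing and normally fades by this stage. A positive p19 patch on every plant confirms that the assay could detect suppression throughout.

So enter **80% (24/30)** under the heading "Plants with GFP fluorescence above empty vector at 8 days post-infiltration", with **100% (30/30)** for p19 alongside. A footnote can state that scoring was visual, blinded and pooled across three batches, and give the count for each batch. The percentage describes how often the effect appeared, so it does not express strength relative to p19. List the gene as a screening hit for local silencing suppression.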